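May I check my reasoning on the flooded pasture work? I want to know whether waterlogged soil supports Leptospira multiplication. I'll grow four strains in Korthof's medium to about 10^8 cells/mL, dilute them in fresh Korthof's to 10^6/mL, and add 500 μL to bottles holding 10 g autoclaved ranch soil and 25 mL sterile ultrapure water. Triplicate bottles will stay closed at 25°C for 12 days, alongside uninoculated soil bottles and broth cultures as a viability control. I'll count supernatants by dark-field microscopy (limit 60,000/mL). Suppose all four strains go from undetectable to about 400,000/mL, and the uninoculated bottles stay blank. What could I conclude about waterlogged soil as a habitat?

Each bottle receives 500,000 cells in about 25.5 mL, giving roughly 20,000/mL, below the counting limit. Reaching 400,000/mL is therefore a twentyfold rise, or just over four doublings. Redistribution of the inoculum cannot produce that, and the blank bottles argue against soil debris being miscounted, so the multiplication is real.

The difficulty is what fed it. The inoculum brings 500 μL of essentially fresh Korthof's, making each bottle about 2% growth medium. Since full-strength medium supports about 10^8 cells/mL, that carryover could support roughly 2 × 10^6/mL, five times the observed count. Yield need not scale exactly, but one fifth of that efficiency would suffice. Neither control tests this explanation.

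Autoclaving also releases nutrients and removes competitors and predators, so even soil-dependent growth here might not occur in pasture.

The result would show that these strains multiply in sterile soil slurry supplemented with about 2% Korthof's, but not that waterlogged soil supports their growth. The cells should be washed and resuspended in water, then compared in bottles with and without soil. At minimum, the present design needs soil-free water bottles given the identical inoculum. Any habitat claim would also need unsterilised soil and a Leptospira-specific count.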